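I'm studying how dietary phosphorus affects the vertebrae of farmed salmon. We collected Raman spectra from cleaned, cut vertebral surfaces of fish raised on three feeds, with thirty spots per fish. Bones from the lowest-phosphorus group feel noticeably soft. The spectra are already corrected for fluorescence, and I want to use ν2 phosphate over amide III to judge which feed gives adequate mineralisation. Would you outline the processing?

The usual approach is to rule a baseline under ν2 and total everything above it, but that credits some protein as mineral. The organic matrix has a shoulder at about 380–410 cm⁻¹, centred near 393 cm⁻¹. Your soft vertebrae would gain proportionally most, making the poorest feed look better than it is. Moving the baseline onto the shoulder sacrifices phosphate signal, so separate the two by fitting.

Begin with the 375–500 cm⁻¹ region. Remove any remaining slope using anchors near 370–378 and 495–505 cm⁻¹, which miss both the shoulder and a second matrix feature at 520–545 cm⁻¹.

Next, build a model on the mean spectrum from five Gaussians, none allowed to go negative. One represents matrix and stays between 388 and 397 cm⁻¹. Four represent phosphate, with initial positions around 420, 430, 450 and 460 cm⁻¹ and widths limited to stop them spreading into the shoulder. Tune these values as needed, then apply the model to each spot with little freedom in position or width.

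Your numerator is the combined area of the four phosphate curves alone, each being 1.0645 × height × full width at half maximum. Only their total is meaningful.

Before comparing feeds, look for flat residuals across the shoulder, a total that survives changed initial guesses, and a matrix component that rises with amide III. Log the ν1 width as well, because less crystalline mineral has relatively more ν2 area.

Support for this procedure is thin, comes from mammalian bone and includes no independent mineral calibration, so test it on spare vertebrae. One stripped of protein with sodium hypochlorite should fit without the fifth curve. One demineralised in EDTA will display the shoulder, and matching its amide III intensity to your samples estimates the matrix signal hidden under the phosphate.

Should the fits refuse to settle, fall back on integrating 410–460 cm⁻¹ with the same anchors, and report that this still overstates mineral.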